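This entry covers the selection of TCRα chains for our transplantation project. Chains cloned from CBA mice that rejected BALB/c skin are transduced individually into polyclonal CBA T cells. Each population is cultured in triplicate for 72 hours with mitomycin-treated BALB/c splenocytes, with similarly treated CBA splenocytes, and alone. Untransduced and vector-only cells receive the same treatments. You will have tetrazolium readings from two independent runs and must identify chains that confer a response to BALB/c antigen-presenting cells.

The standard practice is to keep the chains that proliferate, which is flawed when tumor cells are the only stimulators and the aim is to find killers. Tumors can be killed without provoking measurable division, so those screens need splenocytes of the same MHC haplotype in parallel. Our stimulators are already splenocytes, and their antigen-presenting cells are the very cells of interest. Score the plates in the normal way.

1. Compare each chain's BALB/c response with its CBA and responder-only wells, because self-reactivity and spontaneous growth also raise absorbance.
2. Compare it with the BALB/c responses of untransduced and vector-only cells, because polyclonal T cells are alloreactive even without an added chain.
3. Use ANOVA with Tukey's correction, since several groups are being compared. Require the chain's BALB/c response to be significantly higher in all four comparisons.
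4. Check that the second run agrees, because transductions vary between batches.
5. Record passing chains as responsive to BALB/c. No additional stimulator is required, since the assay directly measures the response the project asks about.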